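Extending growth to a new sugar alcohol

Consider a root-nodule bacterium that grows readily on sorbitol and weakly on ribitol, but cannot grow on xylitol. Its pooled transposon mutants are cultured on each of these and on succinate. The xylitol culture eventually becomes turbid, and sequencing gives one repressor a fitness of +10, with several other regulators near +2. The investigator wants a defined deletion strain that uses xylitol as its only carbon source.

Enrichment over nongrowing cells can be enormous even when growth is poor, so the leading deletion may not suffice. Seek a second repressor among regulators with xylitol fitness above 1 and t above 4. Favor one strongly enriched on a related polyol, but not succinate, whose neighboring operon could supply a complementary step. Construct both single deletions and the double at the outset, since the partner may matter only in combination. Because support for this strategy is narrow, compare replicated growth curves, and retain a single that matches the double.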